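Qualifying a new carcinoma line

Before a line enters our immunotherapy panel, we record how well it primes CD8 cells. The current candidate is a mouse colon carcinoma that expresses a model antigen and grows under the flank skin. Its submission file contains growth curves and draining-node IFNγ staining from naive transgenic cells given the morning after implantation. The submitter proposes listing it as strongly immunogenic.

1. Repeat the transfer after a week or more, and again late, before assigning a rating. Freshly injected cells die and may stimulate antigen-presenting cells, so the submitted result could reflect implantation itself. Keep that timing as a positive control and add tumor-naive hosts.

2. Score CD69 at 24 hours and peptide-restimulated IFNγ at five days in separate animals from every group. Both are needed because small, settled lung melanomas can trigger T cells without making many of them effectors.

3. Assay nodes for a tumor transcript by calibrated qPCR at transfer and harvest, and include a stable, noninvasive line if available. Poor function can arise without nodal spread or tumor expansion, so neither should be assumed responsible.

4. Base the rating on established tumors. Record normal CD69 and dye dilution with little IFNγ or alternative cytokines as incomplete differentiation. Reserve "ignored" for cases where CD69 never rises.

5. Verify the pattern for each line. The evidence comes from lung melanoma, labs disagree, and flank carcinomas may behave differently.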